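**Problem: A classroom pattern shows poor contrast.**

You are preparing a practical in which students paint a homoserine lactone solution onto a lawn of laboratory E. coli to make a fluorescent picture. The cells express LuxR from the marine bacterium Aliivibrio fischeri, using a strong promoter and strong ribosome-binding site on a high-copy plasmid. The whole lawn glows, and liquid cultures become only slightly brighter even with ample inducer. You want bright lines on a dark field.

**Likely cause.** The cells may make far too much LuxR. Surplus activator works without ligand and can lower induced output, so extra inducer or a brighter reporter will do little for contrast.

**Check.** Knock out luxR. If the glow persists, investigate the reporter promoter or readthrough.

**Fix.** If the glow disappears, cut LuxR translation about a hundredfold with BBa_B0033. Compare this with the original and a weaker version using an inefficient start codon, keeping reporter translation strong. Expect a darker field and possibly brighter lines, at the cost of needing more inducer.

Fit Hill curves to background-corrected fluorescence per optical density in liquid cultures, and compare baselines and plateaus separately. Choose the highest induced-to-baseline ratio with a baseline distinguishable from autofluorescence. Keep the dose at least EC50 × 19^(1/h), where EC50 is the half-maximal concentration and h is the Hill coefficient. Stop weakening when that margin is lost or contrast stops improving.

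**Limit.** The evidence comes from the related activator BjaR, so test your chosen LuxR strain on a painted plate before class.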